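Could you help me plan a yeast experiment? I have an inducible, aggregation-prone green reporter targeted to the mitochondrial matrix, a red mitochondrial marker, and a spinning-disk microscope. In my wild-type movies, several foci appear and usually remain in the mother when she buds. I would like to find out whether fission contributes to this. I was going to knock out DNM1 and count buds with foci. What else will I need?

Make dnm1Δ fzo1Δ your main test strain. With only DNM1 gone, fusion runs unopposed and creates nets in which aggregates cluster. Retention may then match or beat wild type, and you would wrongly dismiss fission. Dividing by the mitochondrial volume entering the bud will not help, because aggregates are spread unevenly. The double mutant avoids the problem by staying tubular.

1. Knock out DNM1 before FZO1, since losing fusion first fragments mitochondria and costs them their DNA. Build dnm1Δ mgm1Δ the same way. Its matrix is thought to be discontinuous, which lets you probe residual clustering through that space. Keep dnm1Δ as a morphology control, and ideally add your reporter last.

2. Image the red marker about every ten seconds to verify that both doubles have tubules and no fission.

3. Induce for about 90 minutes, then follow single cells for at least 90 more. Continuous expression leaves too few foci to watch them merge. Log their number, mean distance from their centroid, and location in nets or tubules.

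4. Score whether the bud receives any focus in 150–300 cells per strain, including wild type. Also compare cells that began with equal numbers of foci.

5. Estimate the time for foci to meet by diffusion as t = x²/(2D), using their spacing x and their diffusion coefficient D relative to the mitochondrion. A time well beyond a cell cycle argues against diffusion alone.

6. Map wild-type fission sites from the aggregate edge (0) to the nearest tip or branch (1), and test for departure from uniformity. Your mutants cannot address placement.

Expect slower clustering and greater inheritance in dnm1Δ fzo1Δ, and almost no clustering with the greatest inheritance in dnm1Δ mgm1Δ. That would support remodeling generally, as both also lack fusion, and Mgm1 additionally shapes cristae. These expectations come from one model protein in one background, so measure your own effect sizes.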